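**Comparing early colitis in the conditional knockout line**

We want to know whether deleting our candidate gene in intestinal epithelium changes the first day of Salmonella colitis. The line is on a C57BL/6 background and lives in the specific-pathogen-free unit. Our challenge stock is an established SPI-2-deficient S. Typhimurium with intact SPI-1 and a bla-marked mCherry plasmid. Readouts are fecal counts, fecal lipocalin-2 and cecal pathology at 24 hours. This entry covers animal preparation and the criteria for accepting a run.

Pretreat with ampicillin for this experiment. After the customary streptomycin dose, a SPI-2 mutant can fill the gut while causing almost no day-one colitis, even with SPI-1 intact. Uninflamed controls would leave you unable to detect protection in the knockouts.

1. Verify that the stock grows on ampicillin. Drug remaining in the gut could suppress bacteria that have lost their resistance plasmid.
2. Use Cre-positive and Cre-negative littermates, and pretreat them identically. Separate colonies carry different microbiota, which can imitate a genotype effect, especially after streptomycin.
3. Run a small pilot of steps 4 to 7 with the actual mCherry strain, under your approved animal protocol. Plasmids can alter virulence, and support for this regimen is limited to one institution.
4. Gavage each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. This choice matters most, since day-one lipocalin-2 can be around a hundred times higher than after streptomycin. The drugs thin the microbiota similarly but leave different communities. The precise inflammatory trigger is unknown.
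5. Collect feces just before infection. Lipocalin-2 should be low or undetectable, showing that the mice were not already inflamed.
6. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic. A fixed interval keeps the starting conditions consistent.
7. Sample feces and cecum one day later. Accept the run if controls have about 10^9 CFU/g, lipocalin-2 well above the 200 ng/g inflammation threshold, and colitis on histology. Counts alone establish only colonization.
8. If counts are high but inflammation is weak, review the pretreatment before claiming a phenotype, because the preparation alone can produce that pattern.
9. Record the antibiotic with every dataset. Runs with different pretreatments are not directly comparable and should not be pooled.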